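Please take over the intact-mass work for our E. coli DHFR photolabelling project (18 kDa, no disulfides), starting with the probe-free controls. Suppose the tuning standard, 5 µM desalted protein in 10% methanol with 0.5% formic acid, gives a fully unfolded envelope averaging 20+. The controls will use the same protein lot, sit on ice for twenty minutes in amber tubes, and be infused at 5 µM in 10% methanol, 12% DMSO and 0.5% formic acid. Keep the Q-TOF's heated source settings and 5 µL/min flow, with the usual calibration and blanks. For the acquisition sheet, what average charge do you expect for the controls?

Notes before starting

The protein lot, concentration, acid and source settings all match the standard, so the only substantial change is 12% DMSO. I need to decide whether that is enough to stop me copying 20+ onto the sheet.

Twenty minutes on ice in amber tubes should do nothing relevant. There is no probe or irradiation, and 0.5% formic acid should keep DHFR unfolded, with no disulfides to restrain it. A little methionine oxidation would shift the mass while barely touching the charge.

DMSO has a reputation for supercharging, which makes a higher number tempting. But much of that effect comes from unfolding a folded protein as the solvent concentrates in the droplet. My standard is already fully unfolded, so that gain has been spent. DHFR also has only about 21 basic sites, counting histidines and the amino terminus, so 20+ leaves little easy room above it.

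What remains is the solvent from which the ions emerge. Methanol and water evaporate first, leaving late droplets rich in DMSO, which boils at 189 °C. The standard's late droplets are mostly water. Surface tension therefore falls from about 72 towards 43 mN/m, and the charge a droplet can hold scales with its square root, giving a factor of 0.77, or roughly 15+ to 16+ at the extreme. That is only a guide for an extended chain, but DMSO is also much more basic than water in the gas phase and can remove protons from highly charged ions. Both effects point downward, although labs report mixed results on whether this much DMSO lowers an unfolded protein's charge. The heated source should help clear adducts, though it won't prevent the enrichment. A lower envelope could easily be mistaken for refolding or damage, when solvent alone would account for it.

I'm entering about 17+, near m/z 1060, with 15+ to 19+ as the working range and the deconvoluted mass unchanged. I'm moderately confident of the decrease and less so of its size. I'll acquire over m/z 600 to 2500 to catch the whole envelope.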